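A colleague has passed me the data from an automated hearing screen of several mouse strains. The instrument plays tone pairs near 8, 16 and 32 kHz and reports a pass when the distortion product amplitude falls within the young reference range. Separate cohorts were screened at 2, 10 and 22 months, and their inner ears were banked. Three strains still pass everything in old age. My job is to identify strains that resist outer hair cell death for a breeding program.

If I choose on passes alone, I may breed mice that keep their emissions while their cells die. A well-hearing old mouse can lack something like half to three quarters of its outer hair cells at a place whose emission seems fine. I don't know how widely this holds beyond males of one strain, so each candidate needs histology.

The banked ears from all ages will become whole mounts labeled with phalloidin and anti-myosin VI. I'll measure positions from the apex and cover the full length, including the three screened places. Loss can appear apically by ten months, so I trust the 8 and 16 kHz passes least. Inner and outer cells get separate tallies per 100 micrometers, with additional fields for patchy areas.

I'll rank strains by regional survival, calculated as 100 × old density / mean young density at the same site. Each strain needs its own young denominator because starting densities differ. When a passing ear counts low, I'll review mapping and adjacent fields, then rank on the confirmed count.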